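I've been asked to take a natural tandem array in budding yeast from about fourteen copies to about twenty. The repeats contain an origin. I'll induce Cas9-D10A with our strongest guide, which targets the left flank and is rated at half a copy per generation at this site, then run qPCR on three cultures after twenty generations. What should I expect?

Choosing the most forceful option without trying a milder one makes me pause, because yields often turn downward at high drive. In array expansion, the known trouble comes from strong nicks on both flanks. Such pairs can fall short of their summed rates or fail entirely, possibly because simultaneous breaks spoil repair.

That requires a second nick, and my plan has only one. For a lone guide, the rating already describes what I want, which is expansion at this very position. A modest increase is also the sort of job for which one nick can suffice.

So I expect roughly ten extra copies on average, comfortably covering my target, with variation among cells. I'll use the strong guide as planned, measure the cultures, and pick colonies carrying about twenty copies.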